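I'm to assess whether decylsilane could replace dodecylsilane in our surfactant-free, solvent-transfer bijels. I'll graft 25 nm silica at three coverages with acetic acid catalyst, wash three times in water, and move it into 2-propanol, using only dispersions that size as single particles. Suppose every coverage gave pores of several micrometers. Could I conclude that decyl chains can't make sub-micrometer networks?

Aggregation is the obvious objection, but the sizing rules it out.

What bothers me is that every sample shares one work-up. If a surface keeps some trace of its last bath through a solvent change, the whole series inherits the same handicap, and consistent failure looks like a limit of the material.

Dodecyl silica washed this way stays near pH 3. Raising it to 7–8 before transfer makes the domains roughly ten times finer, with little change in contact angle. The reason is unknown, so I can only suspect that decyl silica behaves likewise. Still, I could be rejecting a usable silane.

So no, I couldn't conclude that yet. I'll split each washed batch while it's in water, leave one part alone, and bring the others to measured pH 7 and 8 with 0.1 M NaOH. All will get two 2-propanol exchanges and identical casting. If leftover acidity is the obstacle, adjusted samples should show finer pores from core to rim at one or more coverages.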